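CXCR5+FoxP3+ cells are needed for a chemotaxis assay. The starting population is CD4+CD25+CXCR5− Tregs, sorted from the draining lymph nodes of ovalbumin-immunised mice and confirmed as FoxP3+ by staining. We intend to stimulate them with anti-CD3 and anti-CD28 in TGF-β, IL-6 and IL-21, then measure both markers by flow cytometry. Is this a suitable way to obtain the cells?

A double-positive cell arises when CXCR5 is gained while FoxP3 is retained. Retention depends on where the FoxP3 was established. When it has been induced from naive cells in culture, IL-6 and IL-21 erode it, so those cultures should receive only TGF-β with IFN-γ and IL-4 blockade.

These Tregs, however, came directly from immunised mice. Such cells keep FoxP3 and acquire CXCR5 when given IL-6 and IL-21 alongside TGF-β. Both requirements are therefore met. Proceed with the planned culture, confirm FoxP3 by intracellular staining as usual, and sort the double-positives.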